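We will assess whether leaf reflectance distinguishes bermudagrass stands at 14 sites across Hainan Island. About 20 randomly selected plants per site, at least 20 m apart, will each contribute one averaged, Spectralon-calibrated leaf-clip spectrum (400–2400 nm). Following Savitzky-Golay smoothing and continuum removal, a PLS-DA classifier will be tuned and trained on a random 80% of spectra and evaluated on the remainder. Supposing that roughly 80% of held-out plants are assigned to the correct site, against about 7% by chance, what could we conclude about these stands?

With about 280 plants, the test set holds roughly 56 spectra, so 80% accuracy means about 45 correct assignments where chance would give four. The question is what carries that much information about site.

One possibility is that neighbouring plants resemble each other and end up on both sides of the split. To explain the result, most test plants would need a near duplicate in the training set. Each plant contributes only one spectrum, however, and 20 m spacing makes repeated sampling of one shoot system or small patch unlikely, even in a stoloniferous grass. Broader resemblance through shared soil, management or ancestry is part of what distinguishes a stand. A random split therefore suits the assignment of further plants to these same sites.

Sites will probably also differ in when they are measured, so the classifier could learn the session. The clip supplies its own light and fixes the geometry, Spectralon referencing cancels most lamp and detector drift, and continuum removal reduces brightness differences. Some errors would survive, such as those from a soiled reference or background showing between narrow leaves. These would need to form repeatable signatures for most of 14 sites, which is less likely than real differences in pigments, water and dry matter, provided the reference is clean and refreshed and the aperture is filled consistently. Recent rain or growth stage could contribute more, but these alter the leaves themselves and limit how long the distinction lasts.

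The supported conclusion is that these stands, as sampled, have distinguishable leaf spectra, with assignment accuracy of roughly 70 to 90% allowing for the small test set. The confusion matrix will suggest which stands overlap, although it rests on only about four plants each. The result would not establish whether the differences are genetic or environmental, or whether they persist across seasons.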